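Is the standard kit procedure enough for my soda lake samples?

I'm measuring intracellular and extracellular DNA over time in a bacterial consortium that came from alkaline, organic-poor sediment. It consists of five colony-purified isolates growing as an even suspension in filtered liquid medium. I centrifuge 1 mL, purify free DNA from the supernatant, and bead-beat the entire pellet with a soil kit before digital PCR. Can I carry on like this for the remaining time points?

Counts like yours arise from two steps. Centrifugation divides cells from dissolved DNA, and bead-beating then releases the cells' DNA into contact with whatever else came down in the pellet.

When that includes environmental solids, even a normal kit load can remove more DNA than the attached cells add, possibly by adsorbing it or protecting cells from the beads. Sediment can suffer badly, although soil, compost and sludge often yield more with their solids included. Labs have had mixed results, so anyone extracting those materials should spike each with whole cells and compare lysis of the separated cells with and without solids.

Your isolates, however, were colony-purified and grow in filtered liquid. No lake sediment reaches the tube, so a preliminary separation would only add handling and lose cells.

Carry on beating the entire pellet. Draw off the supernatant without disturbing it, and purify that liquid without lysis. Include extraction blanks, check inhibition with a dilution, and confirm recovery with your usual known-cell control. Report copies per mL as copies per µL of eluate × elution volume ÷ mL of culture sampled.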